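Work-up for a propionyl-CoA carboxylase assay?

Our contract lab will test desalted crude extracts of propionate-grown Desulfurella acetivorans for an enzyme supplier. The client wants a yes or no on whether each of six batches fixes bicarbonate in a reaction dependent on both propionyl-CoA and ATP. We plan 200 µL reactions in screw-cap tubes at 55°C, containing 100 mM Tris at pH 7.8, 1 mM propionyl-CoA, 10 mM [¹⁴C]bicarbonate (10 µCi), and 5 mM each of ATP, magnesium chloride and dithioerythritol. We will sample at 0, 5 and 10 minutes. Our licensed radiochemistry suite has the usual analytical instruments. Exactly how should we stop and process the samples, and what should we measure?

Each reaction contains 2 µmol of bicarbonate and 22 million dpm, giving about 11,100 dpm per nmol. The 200 nmol of propionyl-CoA limits fixation to about a tenth of the label. A 50 µL sample thus carries 5.6 million dpm, of which up to 560,000 could be product. Even 1% conversion gives 5,600 dpm, so sensitivity is ample provided unreacted bicarbonate is removed.

Acid both stops the enzyme and converts bicarbonate to volatile carbon dioxide. Methylmalonyl-CoA retains its label under mild acid treatment. A crude extract may hydrolyse it or convert it to succinyl-CoA and succinate, but these products are also nonvolatile and still count. Chromatography would identify them, which the requested yes or no does not require.

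Other fixation routes could contribute, including pyruvate carboxylase and ferredoxin-dependent oxoacid synthases. However, desalting removes most endogenous acceptors and nucleotides, and dithioerythritol is too weak a reductant to sustain ferredoxin-driven carboxylation. Residual fixation or exchange that lacks either requirement will appear in the omission reactions that define the client's question.

At 55°C some label enters the headspace, but the caps and tenfold bicarbonate excess keep brief sampling losses from changing the verdict. Thioester depletion could flatten the time course by ten minutes without erasing the label already fixed. Acid-stable counting can therefore be used with confidence.

Run complete, minus-propionyl-CoA and minus-ATP reactions for each batch. At each time, transfer 50 µL into 50 µL of 10% trichloroacetic acid in a scintillation vial. Shake uncapped overnight at room temperature in the radiochemical hood, add 0.5 mL water and scintillant, and count acid-stable ¹⁴C as quench-corrected dpm. Subtract time zero, and report yes when fixation rises clearly above both omission controls.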